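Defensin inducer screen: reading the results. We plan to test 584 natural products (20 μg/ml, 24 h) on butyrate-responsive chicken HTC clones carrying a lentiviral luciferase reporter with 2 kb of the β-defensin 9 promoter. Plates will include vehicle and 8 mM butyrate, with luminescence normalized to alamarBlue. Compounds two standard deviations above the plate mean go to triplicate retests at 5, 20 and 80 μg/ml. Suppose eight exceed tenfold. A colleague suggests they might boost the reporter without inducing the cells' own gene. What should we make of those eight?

Let's follow the signal from the DNA to the final ratio. We start with 2 kb of defensin promoter at a lentiviral integration site, having left behind the native chromatin and any distant regulatory elements. A compound could open the chromatin around the insert while the real gene stays quiet, and that is the strongest form of our colleague's concern. But these clones respond to butyrate, a known inducer of the native gene, and that gene is itself restrained by histone deacetylation. A chromatin-opening compound is therefore quite likely to raise both. An individual exception is plausible, but we have little reason to expect eight.

Next the transcript becomes luciferase, which either accumulates or is degraded. Some natural products bind and stabilize the enzyme, increasing light without any extra transcription. To give tenfold in 24 hours, a compound would have to stop most turnover of a short-lived enzyme and then barely inhibit it during the reading. Such effects are more usually a few-fold, so they threaten marginal hits much more than these.

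Finally we divide by alamarBlue, which falls if cells die or their metabolism slows. To create tenfold from unchanged luminescence, it would have to drop by 90%, and dying cells generally lose luciferase too. Moderate toxicity could inflate a ratio, but we will see that in the raw readings across the three doses.

So we should treat the eight as strong candidates and expect most to induce the cells' own β-defensin 9, although their fold changes and ranking may differ from the reporter's. The screen directly establishes only reporter activity, so we take them into the usual next step, RT-qPCR for the native transcript in parental HTC cells at well-tolerated doses, alongside vehicle and butyrate. The colleague's suggestion gives us no reason to discard them or redesign the screen.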